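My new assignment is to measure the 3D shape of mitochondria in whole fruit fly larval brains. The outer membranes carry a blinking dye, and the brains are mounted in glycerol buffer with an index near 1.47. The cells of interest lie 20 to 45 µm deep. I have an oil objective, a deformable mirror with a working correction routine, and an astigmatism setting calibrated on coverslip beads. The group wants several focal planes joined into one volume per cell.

That bead setting will probably be too weak down there. Even after correction, leftover higher-order spherical aberration rounds the spots and compresses z, and recalibrating cannot restore the lost sensitivity. I need more astigmatism as I go deeper. I will simulate spots at each depth with my indices, refocus, remove only the modes my mirror corrects, and find the amplitude that reproduces the coverslip curve of wx − wy against z. After correcting at each cell, I will apply that amplitude and check that shared membranes coincide between planes.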